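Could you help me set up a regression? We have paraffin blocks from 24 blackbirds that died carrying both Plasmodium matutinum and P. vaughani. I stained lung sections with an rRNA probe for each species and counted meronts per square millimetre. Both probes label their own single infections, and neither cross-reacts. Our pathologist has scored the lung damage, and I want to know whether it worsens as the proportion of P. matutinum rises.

Most people would regress damage on A/(A + B), where A and B are the matutinum and vaughani densities. That predictor assumes equally sensitive probes, which your controls do not establish. If the vaughani probe misses meronts in some birds, those birds will look rich in matutinum, which could create or hide a trend.

Go back to every block, since losses can vary between birds. Cut consecutive sections for the matutinum probe, a Plasmodium genus probe, the vaughani probe, and haematoxylin and eosin. Count meronts in matching regions, excluding blood stages, and call the genus density G. Repeat some genus sections to gauge sampling variation.

Where A + B matches G within that variation, keep your proportion. Where it clearly exceeds G, check for cross-hybridization or weak genus staining. Where it falls short, report 1 − (A + B)/G as unassigned and give the matutinum share as A/G to 1 − B/G. These bounds assume that the genus probe detects both equally and no third species is present.

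Then refit with shares throughout those ranges, including the combinations least favourable to your trend. Report an association only if it survives.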